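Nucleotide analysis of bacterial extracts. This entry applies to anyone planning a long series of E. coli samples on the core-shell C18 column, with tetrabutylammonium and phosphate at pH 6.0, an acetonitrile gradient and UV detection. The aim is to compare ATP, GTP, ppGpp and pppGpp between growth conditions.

A quick verdict of "worn out" can waste a column said to last about 250 runs. On at least one such packing, ppGpp splits after just 30–50.

1. Confirm that the column tolerates pH 8.0, the pH of the wash.
2. Wash routinely with 50 mM EDTA, which restores the shape. Every 20–25 injections is a starting guess.
3. Rinse with mostly water before and afterward, because acetonitrile can precipitate EDTA.
4. Since washing leaves UV quantification of ppGpp and pppGpp unreliable, measure those separately by anion exchange, and keep C18 for ATP and GTP.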